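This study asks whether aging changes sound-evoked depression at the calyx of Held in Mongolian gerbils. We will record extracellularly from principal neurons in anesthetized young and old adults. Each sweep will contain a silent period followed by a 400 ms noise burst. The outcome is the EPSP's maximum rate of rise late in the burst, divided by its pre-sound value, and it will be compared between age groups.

We will first plot each cell's ratio against its spontaneous firing rate. Fast resting activity probably depresses synapses in advance, so a pooled comparison could hide an age effect or create one. Ages will be compared separately below and above 20 Hz, with quiet cells as the primary analysis, after confirming similar spontaneous and evoked rates. Because that cutoff comes from limited mouse evidence, a pilot will establish whether gerbils of both ages supply enough quiet, depressing cells. Flat responses in fast-firing cells will not be interpreted as resistance to depression.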